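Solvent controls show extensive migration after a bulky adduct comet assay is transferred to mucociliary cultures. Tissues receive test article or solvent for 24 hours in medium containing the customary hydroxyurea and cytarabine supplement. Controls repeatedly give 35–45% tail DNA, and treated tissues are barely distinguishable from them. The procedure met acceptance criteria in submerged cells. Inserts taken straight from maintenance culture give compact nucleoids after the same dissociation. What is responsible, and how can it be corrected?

The likeliest cause is too much hydroxyurea and cytarabine, which hold background repair gaps open and can be toxic. The customary 1 mM and 10 µM can damage DNA in differentiated bronchial cultures even when submerged cells tolerate them. Try 0.25 mM and 2.5 µM in the basal medium for the full 24 hours.

To confirm, compare exposure medium alone, solvent alone, and inhibitors at customary and reduced strength, checking TEER and LDH release.

- If only inhibitors raise migration, titrate down, since the best level may vary with donor and medium. Try 0.125, 0.25 and 0.5 mM hydroxyurea with 1.25, 2.5 and 5 µM cytarabine, respectively. If background stays high, add them for only the final 2 to 4 hours.
- If solvent does, reduce it, ideally to 0.1%.
- If medium does, use maintenance medium and avoid submerging the apical surface.

Aim for controls around 20% tail DNA or less with inhibitors, and a clear response to benzo[a]pyrene diol epoxide or UVC. If no condition separates them, try aphidicolin instead or measure adducts directly.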